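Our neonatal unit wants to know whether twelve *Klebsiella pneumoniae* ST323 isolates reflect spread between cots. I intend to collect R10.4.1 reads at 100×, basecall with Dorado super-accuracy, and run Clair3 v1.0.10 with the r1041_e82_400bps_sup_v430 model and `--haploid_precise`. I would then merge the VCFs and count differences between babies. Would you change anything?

Add a second caller before merging. In ST323, this configuration marks some genuine SNPs as heterozygous and quietly deletes them, so a missing record can pass for a reference match.

Run PACU on several alignments, plus Clair3 with and without the option. Find PACU's passing SNPs that Clair3 considers heterozygous, and review their coverage, mapping quality and support on both strands. Mark unclear bases N.

Keep mapping as your main approach. Because it doesn't always beat assembly, validate a subset against Illumina and check marginal links between babies in polished assemblies.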